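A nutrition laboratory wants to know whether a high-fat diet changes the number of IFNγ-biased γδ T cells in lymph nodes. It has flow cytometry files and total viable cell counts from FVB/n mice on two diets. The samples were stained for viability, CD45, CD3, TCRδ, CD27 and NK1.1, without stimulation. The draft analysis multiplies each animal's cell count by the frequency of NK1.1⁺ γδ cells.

The right calculation follows from how cells enter a gate.

1. Divide γδ cells into a CD27⁺, IFNγ-biased fraction p and a CD27⁻, IL-17-biased fraction 1 − p.

2. Let a be the probability that a CD27⁺ cell passes the NK1.1 threshold, and b the probability for a CD27⁻ cell. The observed NK1.1⁺ frequency is then pa + (1 − p)b.

3. The CD27⁺ share of that gate is q = pa / [pa + (1 − p)b]. Rearranging gives q / (1 − q) = (a / b) × p / (1 − p). The gate enriches the intended subset only when a exceeds b.

4. Strain determines that inequality. NK1.1 favors CD27⁺ cells in C57BL/6J, but CD27⁻ cells in FVB/n nodes and lung, where Vγ6⁺ lung cells are a notable example. Here b exceeds a.

5. Rewrite the observed frequency as b + p(a − b). Its slope is negative in FVB/n. With a and b unchanged, a real rise in the IFNγ-biased share would appear as a fall.

6. Requiring both markers measures pa. This omits a fraction 1 − a of the target cells and confuses changes in NK1.1 expression with changes in abundance.

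7. Therefore, measure p directly. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ cells, define CD27 positivity with a fluorescence-minus-one control, and ignore NK1.1. For each mouse, calculate N = total viable cells × γδ fraction of viable cells × p, and compare N between diets.

The algebra is exact, but its biological premise rests on sparse data from two strains. Estimate a and b from the existing files to check it. N also remains a proxy, since CD27 does not perfectly divide cytokine producers. To verify the bias under each diet, stain fresh cells for IFNγ and IL-17A after three hours in PMA, ionomycin and brefeldin A.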